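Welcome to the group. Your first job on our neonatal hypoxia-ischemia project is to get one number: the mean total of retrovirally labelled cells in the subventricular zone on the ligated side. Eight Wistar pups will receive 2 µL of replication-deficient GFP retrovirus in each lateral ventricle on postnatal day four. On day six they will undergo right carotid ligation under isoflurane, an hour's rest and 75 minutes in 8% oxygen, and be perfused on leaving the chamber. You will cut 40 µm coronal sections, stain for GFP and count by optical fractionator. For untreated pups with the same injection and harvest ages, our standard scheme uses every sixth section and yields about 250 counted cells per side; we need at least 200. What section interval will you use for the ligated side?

Every sixth section gives about 250 cells in untreated pups, so I can lose a fifth of the count before falling below 200. My first instinct is to sample the ligated side more densely, because hypoxia-ischemia can deplete the subventricular zone. But these pups are perfused straight from the chamber, only about two and a quarter hours after ligation. What could remove that many countable cells so quickly?

I will be counting cell bodies that contain GFP antigen. A cell that is injured, or even committed to die, still counts until it loses that protein or breaks up. Some early necrosis is possible, but most death and clearance take many hours to days. Changes in proliferation or migration also have too little time to shift the total much, and the virus went in two days before surgery, so the initial labelling should match that of untreated pups.

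Could the cells be present but invisible? GFP needs oxygen to form its chromophore, and acidosis dims it. However, nearly all of this protein was made before the hypoxia, and antibody staining in fixed, buffered tissue does not depend on the chromophore. GFP also typically lasts about a day, so a brief halt in synthesis will hardly dent it.

Early swelling could spread the cells out, but the fractionator samples a known fraction of the whole structure. With the same frame, grid and fraction of section thickness, the expected count follows total number rather than density. Injections will vary between pups, though no more than under the standard scheme.

I therefore expect roughly 250 counted cells on the ligated side too, and I am fairly confident of clearing 200. I will use every sixth section, with the usual random start.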